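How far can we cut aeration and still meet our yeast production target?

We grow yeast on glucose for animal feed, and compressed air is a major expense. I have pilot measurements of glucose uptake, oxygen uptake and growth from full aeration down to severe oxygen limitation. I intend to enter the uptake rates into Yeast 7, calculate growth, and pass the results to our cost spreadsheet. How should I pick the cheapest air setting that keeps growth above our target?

Correct the growth predictions before optimizing cost. As distributed, Yeast 7 overestimates growth at high glucose-to-oxygen ratios even with both uptakes fixed, so it could tell you to buy too little air. The cause is a loop through r_1117, a mitochondrial aspartate transport reaction with no known literature support. It probably gives the simulated cell energy without respiration, and a good fit at full aeration will not expose it.

For each pilot condition, with uptake magnitudes in mmol per gram dry weight per hour, set these bounds and maximize growth:

```python
model.reactions.get_by_id("r_1714").bounds = (-q_glucose, -q_glucose)
model.reactions.get_by_id("r_1992").bounds = (-q_oxygen, -q_oxygen)
model.reactions.get_by_id("r_1117").bounds = (0, 0)
```

Also run a fresh copy without the third line. Plot both sets of errors, predicted minus measured, against `q_glucose / q_oxygen`. Closing the transporter should pull down the low-air overestimates and leave accurate points almost alone.

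If the low-air points remain high, resist raising ATP maintenance. Take the largest miss, lock growth at its computed maximum, and minimize the summed absolute fluxes. Search that solution for unusually heavy exchanges and internal fluxes many times the sugar uptake. Any loop left is probably propping up growth. Look up what its proteins are documented to do, shut unsupported reactions one at a time, and recompute every condition after each change.

After that, you can fit maintenance or a scale factor. Neither repairs the network, which is why they come last. Check slope and residuals as well as correlation, since your decision depends on absolute growth.

Now pair each air setting with its measured uptakes and corrected growth, and choose the cheapest one that clears your target by more than the prediction error in that region. Confirm it with a pilot run. Do not extend the curve to zero oxygen, where this fix is untested and the model may not grow on minimal medium.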